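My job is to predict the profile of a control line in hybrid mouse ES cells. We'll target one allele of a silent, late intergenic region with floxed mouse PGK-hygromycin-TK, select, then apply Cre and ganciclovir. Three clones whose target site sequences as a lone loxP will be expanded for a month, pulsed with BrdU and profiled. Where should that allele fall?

Putting an active gene into a quiet domain raises the possibility that the tool will move the measurement. This very cassette can advance a late locus, probably by way of elongation, whereas its human PGK counterpart doesn't detectably do so. For a permanent marker, I'd choose human PGK and keep the transcript short.

Here, though, Cre removes both promoter and marker many divisions before labelling. No cassette transcription remains at the site, and promoter choice matters little once a marker has been excised.

I predict a late allele, matching its parental profile within replicate variation. The mouse PGK construct can go ahead unchanged.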